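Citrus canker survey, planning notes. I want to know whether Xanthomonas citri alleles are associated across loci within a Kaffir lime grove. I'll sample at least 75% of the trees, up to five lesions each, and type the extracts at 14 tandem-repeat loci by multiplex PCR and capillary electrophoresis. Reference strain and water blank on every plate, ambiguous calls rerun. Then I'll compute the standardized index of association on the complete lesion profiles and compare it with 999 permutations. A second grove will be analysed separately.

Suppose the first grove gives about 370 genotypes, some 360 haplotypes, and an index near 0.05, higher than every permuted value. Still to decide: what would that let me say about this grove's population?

The first consideration is whether repeated clones could produce the signal. With 370 profiles there are about 68,000 pairs, and ten surplus copies create between 10 and 55 identical pairs. Assuming a diversity of roughly 0.7 per locus, a typical pair differs at about ten loci, with a variance near 3 under independence. A standardized index of 0.05 across 14 loci means that the variance is 65% higher, an excess of about 2. Each identical pair contributes a squared deviation near 100, so all of them together add only about 0.015 to 0.08. That is a few percent of the excess at most, and clone correction should barely change the index.

Near-identical lesions on the same tree could matter more, because tandem repeats mutate quickly enough to split one lineage into many haplotypes. However, five lesions per tree gives at most about 740 within-tree pairs, or 1% of the total. Even if all of these differed at only two or three loci, they would add roughly 0.6, about a third of the excess. They could raise the index but are unlikely to account for it, and an analysis using one lesion per tree would show their share.

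Rapid mutation also produces identical repeat lengths in unrelated lineages. This tends to erode associations, so it would not explain a positive result, although it does mean that high diversity and a modest index cannot be taken as evidence of frequent recombination.

The result would support significant multilocus linkage disequilibrium in this grove, with an index near 0.05 and P = 0.001, the smallest value that 999 permutations allow. Alleles are associated across loci in a highly diverse population, and repeated haplotypes do not explain it. This fits the largely clonal reproduction expected of X. citri, although the index alone does not measure recombination or separate local descent from a mixture of introduced lineages.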